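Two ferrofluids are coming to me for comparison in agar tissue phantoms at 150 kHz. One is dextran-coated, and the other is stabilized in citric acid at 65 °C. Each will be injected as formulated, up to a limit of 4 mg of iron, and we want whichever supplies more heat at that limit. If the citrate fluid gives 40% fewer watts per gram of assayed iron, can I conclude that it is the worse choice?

The assay lumps productive and unproductive material together, which causes trouble once the sum is read as the productive part alone. Warm citric acid may well have left half of that fluid's iron dissolved or in fragments that produce virtually no heat. A claim about the quality of its cores would then be unfairly low.

But our limit applies to all the iron injected. Dissolved iron uses up the 4 mg just as core iron does, and the fluid goes in unaltered. However good its surviving cores may be, the permitted dose would still supply 40% less heat.

So yes, the conclusion would hold for these conditions. I'll assay total iron, test both at the same field amplitude, and choose on watts per gram of administered iron.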